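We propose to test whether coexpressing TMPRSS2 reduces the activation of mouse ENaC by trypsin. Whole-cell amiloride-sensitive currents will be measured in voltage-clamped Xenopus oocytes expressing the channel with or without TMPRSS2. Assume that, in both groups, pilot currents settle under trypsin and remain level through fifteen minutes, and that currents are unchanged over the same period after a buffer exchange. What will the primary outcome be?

We will use the ordinary plateau-to-baseline ratio. A fixed early reading and mock subtraction are needed when responses fade and untreated currents creep upward, as happens in the late connecting tubule and initial collecting duct of TMPRSS2-deficient mice. Here, both groups hold their level under trypsin and stay flat with buffer, so neither error applies.

For each oocyte, the settled amiloride-sensitive current in trypsin will be divided by the value immediately before treatment. These ratios will be compared between groups without a drift correction.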